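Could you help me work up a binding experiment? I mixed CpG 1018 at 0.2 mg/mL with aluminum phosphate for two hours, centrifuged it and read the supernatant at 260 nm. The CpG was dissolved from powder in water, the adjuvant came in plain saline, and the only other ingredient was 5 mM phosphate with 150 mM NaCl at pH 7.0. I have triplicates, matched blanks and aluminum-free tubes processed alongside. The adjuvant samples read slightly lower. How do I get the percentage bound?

You can use the ordinary calculation. It becomes unreliable when the detergent LDAO is present, often through an antigen stock. At 0.05%, LDAO can take free CpG out of solution, apparently by precipitation, even in clear saline at pH 7. That mimics partial binding to a negative adjuvant and lowers the aluminum-free control too. Findings vary among labs, so anyone using LDAO should compare aluminum-free recovery with and without it.

Your tubes contain only CpG, adjuvant, phosphate, salt and water, so that cause is absent. Go ahead as follows.

1. Subtract the matched blanks, using readings within the instrument's linear range.
2. Calculate CpG in mg/mL as A260/(25.6 × path length in cm), and multiply by any dilution factor.
3. Calculate percentage bound as 100 × (1 − sample concentration/aluminum-free concentration).
4. Report the mean with an uncertainty that includes scatter in both sets of tubes.

Aluminum phosphate and CpG are both negative at this pH, so expect little binding. If your small decrease exceeds replicate error, report it as adsorption.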